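An inhibitor titration is meant to find the dose that fully blocks its target. Skipping it and borrowing a dose from human cancer cells can leave mitochondria working in mouse melanoma cells. The shortfall is large for some drugs and small for others, possibly because only certain binding sites differ between species.

Microscopists face something similar. Purified StayGold monomers look bright enough to justify less laser power than mNeonGreen, yet in zebrafish embryos they are no brighter, for unknown reasons. The shared pattern is that a figure from one setting projects that setting onto the next.

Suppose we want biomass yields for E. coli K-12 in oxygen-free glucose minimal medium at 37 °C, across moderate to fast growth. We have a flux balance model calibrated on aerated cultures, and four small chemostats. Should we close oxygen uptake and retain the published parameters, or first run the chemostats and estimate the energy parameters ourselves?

The first option exports a calibration, along with whatever was peculiar to its source. The aerated cultures correspond to the human cells or purified protein, and ATP maintenance to the dose or power. Maintenance is fitted as leftover ATP, and probably absorbs overestimates of respiratory efficiency. Carried into fast fermentation, it can be threefold too high, understating yield.

Run the chemostats and replace it. Total maintenance is about 70 mmol ATP/gDW/h in fast aerobic growth, but about 20 anaerobically and nearly independent of growth rate. One adjustment can correct a dose, but here both slope and intercept need fitting. At each growth rate, fix growth and succinate secretion, and find the maintenance that makes minimum glucose uptake match the measurement. Fit a line, permitting zero slope. Experience elsewhere is mixed, so check it against withheld acetate, ethanol and formate rates.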